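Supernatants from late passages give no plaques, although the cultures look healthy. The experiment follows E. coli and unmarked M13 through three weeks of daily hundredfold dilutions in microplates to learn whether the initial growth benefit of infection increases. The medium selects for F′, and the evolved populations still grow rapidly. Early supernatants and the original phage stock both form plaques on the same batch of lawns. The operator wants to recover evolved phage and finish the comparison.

The populations have probably lost M13. This can happen to most lines under plain dilution, and fast growth does not rule it out. Selecting F′ retains the receptor genes without ensuring that daughters inherit phage. Imperfect inheritance is the likely explanation, although host resistance remains possible.

1. Run PCR for phage genes on the negative cultures, because defective or integrated copies may survive.
2. Restart from the founders, and supply susceptible cells at every passage. Prepare each supply as a fresh overnight of frozen, uninfected ancestor in the same medium.
3. Mix 196 µl of medium with 2 µl of whole passaged culture and 2 µl of a 1:100 ancestor dilution. Adjust for unequal densities so that ancestors form about 1% of the inoculum. This is a workable starting value rather than a proven optimum. Supplement the controls equally.
4. Confirm production in every infected line, and its absence in controls, every five passages and at completion. Use 2 µl of filtrate on an ancestor-seeded 0.7% overlay.
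5. Test recovered phage for its effect on ancestral growth.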